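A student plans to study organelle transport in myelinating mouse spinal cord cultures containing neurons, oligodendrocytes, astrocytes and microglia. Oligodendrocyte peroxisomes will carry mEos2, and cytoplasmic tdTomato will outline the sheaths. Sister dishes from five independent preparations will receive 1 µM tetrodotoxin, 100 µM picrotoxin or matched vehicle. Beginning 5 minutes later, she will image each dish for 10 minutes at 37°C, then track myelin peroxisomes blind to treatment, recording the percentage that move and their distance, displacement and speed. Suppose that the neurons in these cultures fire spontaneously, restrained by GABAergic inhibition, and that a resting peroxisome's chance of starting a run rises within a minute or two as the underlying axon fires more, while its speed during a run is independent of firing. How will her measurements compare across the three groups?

The effect begins with axonal firing. Tetrodotoxin at 1 µM should silence action potentials, while 100 µM picrotoxin should increase firing by relieving GABA-A inhibition. Both reach cells in a thin culture quickly, and peroxisomes respond within another minute or two, so the changes should be largely established when imaging starts.

The drugs also reach glia, which could in principle alter transport independently of firing. However, sodium channels and GABA-A receptors are much more prominent in oligodendrocyte precursors than in the mature cells whose sheaths are measured. To overturn the prediction, a direct or relayed glial effect would have to oppose and rival that of a large firing change within 15 minutes. Nothing here makes that likely.

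Firing next changes how often resting peroxisomes start runs, and thus how many move in 10 minutes. That percentage could saturate if nearly all already moved in vehicle, but peroxisomes generally spend most of their time at rest, so room for an increase is likely. Finally, runs become track measurements. Extra runs add distance, although reversals cancel some displacement. Averaging only over movers leaves out the stationary organelles that carry much of the effect, while averaging speed over pauses makes more frequent runs look like faster transport.

The percentage moving should be highest with picrotoxin, intermediate with vehicle and lowest with tetrodotoxin. Distance averaged over all peroxisomes should follow the same order, as should displacement, probably less sharply. Among movers alone, those differences will be smaller and may be slight if most make just one run. Speed during runs should be the same in all three groups, whereas whole-track speed that includes pauses will follow distance.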